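How can a neuron follow a rhythm closely and still score zero for following it? Under alternating current stimulation, some cells fire at two opposite phases of the cycle. Averaging the phases sets the peaks against each other, although a histogram shows both clearly. Any summary of opposing contributions can report that nothing happened.

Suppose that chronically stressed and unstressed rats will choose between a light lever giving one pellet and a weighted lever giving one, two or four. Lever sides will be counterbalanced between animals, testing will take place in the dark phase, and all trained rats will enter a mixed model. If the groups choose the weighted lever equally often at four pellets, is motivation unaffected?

The two peaks could correspond to two kinds of rat. If stress makes some animals press the weighted lever invariably and makes others work less, the mean may not move. In human grip tasks, always-hard choosers can be about three times as common among patients, exaggerating low-reward effort and obscuring a high-reward deficit. Even there the findings are inconsistent, so in rats this is only a suspicion.

To settle it, plot every animal's choices against pellet number, paying attention to the one-pellet offer. Count the always-hard animals in each group, and report the model with and without them. If the fits disagree, describe both the frequency of inflexibility and the behaviour of the remaining rats.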